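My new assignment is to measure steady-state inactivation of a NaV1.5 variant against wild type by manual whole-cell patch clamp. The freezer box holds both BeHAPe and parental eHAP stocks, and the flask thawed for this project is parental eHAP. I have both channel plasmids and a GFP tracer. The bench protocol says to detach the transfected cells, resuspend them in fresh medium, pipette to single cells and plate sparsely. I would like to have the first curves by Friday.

An inactivation curve comes from sealing onto an isolated cell, breaking in, and measuring how much sodium current remains available after prepulses to different voltages. Every point therefore depends on a membrane that will form a gigaohm seal.

That becomes difficult in BeHAPe cells, which bleb in response to fresh medium and pipetting shear. They call for conditioned medium begun over a week ahead, dispersal through 10 µm mesh and only about 30 minutes in bath. My flask, however, is parental eHAP, which does not show that blebbing. I can follow the bench protocol and start today.

1. I will transfect wild type and variant in parallel, using equal amounts of DNA and the GFP tracer.
2. After about 24 hours, I will detach the cells, resuspend them in fresh medium and triturate until they separate.
3. I will plate a few sparse dilutions and let them attach, aiming to record within about two days of transfection.
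4. At the rig, I will choose healthy, isolated cells of similar fluorescence and alternate between the constructs.
5. With pipettes of about 1.5–2 MΩ, I will seal, break in and compensate series resistance, rejecting cells with high access resistance or poor voltage control.
6. I will wait the same interval after each break-in, since sodium-channel gating drifts during whole-cell recording. Then I will apply the prepulse series, following each prepulse with a fixed test pulse.
7. I will normalize each cell's peak currents and fit I/Imax = 1/(1 + exp((V − Vhalf)/k)), where V is the prepulse voltage, Vhalf the midpoint and k the slope factor. I will compare those fitted values between constructs across independent transfections.

Because I am choosing cells by expression, I will not interpret current density as trafficking. If seals are poor, I will make the ordinary checks of pipettes, solutions and culture health. Nothing here justifies delaying a week to condition medium.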